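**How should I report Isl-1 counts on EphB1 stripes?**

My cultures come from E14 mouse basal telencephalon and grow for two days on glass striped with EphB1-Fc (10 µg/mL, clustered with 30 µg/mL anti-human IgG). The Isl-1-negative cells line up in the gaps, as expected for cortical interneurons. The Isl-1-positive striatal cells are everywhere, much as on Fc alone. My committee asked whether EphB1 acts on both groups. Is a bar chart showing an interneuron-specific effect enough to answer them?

**Accepted answer**

Hold off on "interneuron-specific." At your coating concentration, EphB1-Fc can repel interneurons yet be too weak to halt striatal neurons. With five times as much, expect striatal cells to collect on the stripes while interneurons continue avoiding them.

Repeat with 50 µg/mL EphB1-Fc and 80 µg/mL fluorescent anti-human IgG as your main condition, keeping your present recipe alongside it. The antibody does not need to rise fivefold. Give each condition its own equimolar Fc control with matching antibody.

For your chart, plot D_on/(D_on + D_off), where D is somata per unit area, separately for Isl-1-positive and Isl-1-negative cells. Controls should land near 0.5.

If you have spare coverslips, stain for Src phosphorylated at tyrosine 418. A lower signal in striatal cells on the stripes would suggest that they already sense the cue.

The optimum dose has not been mapped, so verify it with your lot and glass. Also, your committee may ask whether accumulation reflects stopping, attraction or adhesion. Tracking live cells and then staining for Isl-1 will help you answer.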